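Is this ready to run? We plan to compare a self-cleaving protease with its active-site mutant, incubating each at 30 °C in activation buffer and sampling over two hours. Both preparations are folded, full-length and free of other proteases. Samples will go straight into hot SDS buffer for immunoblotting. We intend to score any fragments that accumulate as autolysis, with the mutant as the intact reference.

You are counting on a disabled enzyme to stay whole, although it still carries its cleavage sites. That can go wrong when a second enzyme is there to cut them. It is probably why the calpain-3 variant hMp84 looks about equally fragmented in melanoma cells with or without an active-site mutation.

Your tubes, however, contain no second protease. Self-cleavage is the only enzymatic route available, and the mutation removes it, so your interpretation holds.

Go ahead as planned. Load equal amounts of the two proteins at each time, starting from zero. Expect the wild type's full-length band to fade as its fragments build up, while the mutant stays intact, and plot the fraction cleaved against time as your measure of autolysis.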